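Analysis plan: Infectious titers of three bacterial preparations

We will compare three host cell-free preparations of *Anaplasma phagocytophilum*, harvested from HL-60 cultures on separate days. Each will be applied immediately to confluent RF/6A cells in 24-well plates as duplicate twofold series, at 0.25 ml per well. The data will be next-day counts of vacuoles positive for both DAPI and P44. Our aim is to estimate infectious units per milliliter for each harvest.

Each counted vacuole arises from one infectious unit and stays separate from its neighbors. That correspondence breaks down from about 18 h, when exocytosis starts removing primary vacuoles and seeding secondary ones. Untreated wells fixed at 26 h would therefore understate titers roughly fourfold.

All wells will receive 105 µM chloramphenicol at 16 h to stop the bacterial protein synthesis that release requires. The drug will remain until 24 h, when cells will be fixed in ice-cold methanol for 10 min. Wells that miss treatment will be excluded, since the shortfall is no reliable correction factor.

We will average four 40× fields per dilution, using wells with fewer than 50 vacuoles per field, and calculate:

Infectious units/ml = mean count × (well area ÷ field area) × fold dilution ÷ 0.25 ml.

Acceptance requires counts that halve with dilution and full, perinuclear, APH_0032-negative vacuoles in parallel paraformaldehyde-fixed wells. The schedule is established for only one strain, so we will first confirm release onset in ours by passing hourly supernatants to fresh monolayers, moving treatment if necessary to two hours before onset.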